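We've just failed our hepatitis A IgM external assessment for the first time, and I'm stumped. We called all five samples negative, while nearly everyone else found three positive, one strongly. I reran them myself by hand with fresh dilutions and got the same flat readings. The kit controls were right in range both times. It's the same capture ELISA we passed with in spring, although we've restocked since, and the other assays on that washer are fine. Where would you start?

I'd start with the restocked lot's antigen and detection antibody. Some capture kits use surrogate controls, such as biotinylated IgM, that bind the streptavidin conjugate directly and pass even when those reagents fail.

1. Run the assessment samples and a known positive patient serum on this lot and another. If only yours fails, swap reagents singly to find the fault (for troubleshooting only). Include the sample diluent, which ready-to-use controls bypass, checking its label and current insert. Report any failure to the manufacturer.
2. Your controls may not be surrogates, so run them without antigen and detection antibody. Persisting signal means they bypass both.
3. If only the patient serum reacts, check the panel's identity, storage and reconstitution, and request replacements.

Meanwhile, send patient testing out and retest negatives reported since restocking, alerting clinicians and public health to missed cases. Add an independent, weakly positive hepatitis A IgM serum, diluted like a patient sample, to every run and new lot check. Accept negatives only when it reads positive.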